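Why do real defects sometimes leave no trace? I've been reading about lamins, which form a mesh inside the nuclear membrane. A mutant that barely assembles can still sit in the right place, because a lipid anchor tethers it. Removing the anchor reveals the fault.

Then there are Arabidopsis plants whose veins make a leaf-bleaching RNA. Mutants with impaired cell-to-cell transport still bleach around the veins, probably because sap and a less affected set of channels deliver the RNA anyway.

In both, something redundant keeps up appearances.

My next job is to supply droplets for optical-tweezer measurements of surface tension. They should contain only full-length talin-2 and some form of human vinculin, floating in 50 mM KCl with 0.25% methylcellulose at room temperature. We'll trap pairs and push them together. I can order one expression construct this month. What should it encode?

My instinct is the standard activating mutant, N773A/E775A, but that bets everything on cutting one tie. If another can bear the load, nothing visible changes. The contact I'd weaken is like lamin assembly or the damaged plant channels. Vinculin's other head–tail contact is like the anchor or the sap, and it would keep the protein shut. I'd have nothing to trap, and might write off the whole two-protein approach.

The lamin remedy, removing the backup, is the one to borrow. Closed talin-2 with no other activator needs vinculin freed at both contacts. I'll order full-length vinculin with N773A, E775A, K944Q, R945Q and K1061Q. The talin-binding D1 piece would be cheaper, but makes no droplets. I'll try equimolar mixtures between 1 and 6 µM and check for fusion at one hour before booking the tweezers.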